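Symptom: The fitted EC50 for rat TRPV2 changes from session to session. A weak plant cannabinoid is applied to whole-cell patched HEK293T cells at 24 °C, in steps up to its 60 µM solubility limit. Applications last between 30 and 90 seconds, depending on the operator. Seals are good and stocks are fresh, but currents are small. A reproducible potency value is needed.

Likely cause: The current is still developing when solutions change, so the fit depends on application time. Look for a continuing slope at the end of each step.

Incomplete fixes: Warming unprimed cells or repeating applications adds little current. Heat priming alone boosts amplitude, but room-temperature responses may still fail to settle within minutes.

Remedy: Combine priming with warm recording. In calcium-free, agonist-free solution at −70 mV, deliver one 5 °C/s ramp to about 60 °C. Inward current should turn on sharply near 55 °C. Cool only to 42 °C and stay there for the baseline and all ascending concentrations, holding each until flat. Discard the coverslip afterward. Subtract the primed baseline and fit a Hill equation for each voltage separately.

Verification: Validation of this remedy is sparse, so confirm that longer applications no longer change the result. Give vehicle and untransfected controls the same temperature history. Label the EC50 as apparent for heat-primed channels at 42 °C, or as unresolved if the curve remains steep at 60 µM.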